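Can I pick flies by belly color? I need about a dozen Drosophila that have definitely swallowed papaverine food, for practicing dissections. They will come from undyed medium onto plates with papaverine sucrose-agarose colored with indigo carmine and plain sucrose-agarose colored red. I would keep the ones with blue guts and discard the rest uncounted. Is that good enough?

Yes. Papaverine food does appear to make indigo carmine less visible over time in fly feeding assays. That matters when you estimate preference or the fraction that fed, because some feeders could be missed. For those jobs, you would keep papaverine in the red food and estimate dye preference on sucrose-only plates.

You are discarding the rest uncounted, though, and only need to be right about the flies you keep. Fading can conceal a feeder, but it cannot turn a non-feeder blue. Go ahead and collect your dozen.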